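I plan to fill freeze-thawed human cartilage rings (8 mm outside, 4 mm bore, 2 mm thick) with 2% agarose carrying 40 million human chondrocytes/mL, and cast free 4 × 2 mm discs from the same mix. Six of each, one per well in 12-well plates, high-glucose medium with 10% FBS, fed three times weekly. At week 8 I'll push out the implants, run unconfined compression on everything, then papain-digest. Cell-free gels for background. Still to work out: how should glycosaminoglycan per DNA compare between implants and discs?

Glycosaminoglycan per DNA is routinely used for free-standing gels, where it assumes that the cells are adequately supplied and that both analytes come from those cells. The ring could disturb either assumption.

Freeze-thawed cartilage has essentially no living cells, so it does not compete for nutrients. It does cover the implant's side, which is half its surface, but the gel is only 2 mm thick, its upper face remains open, and glucose and oxygen also pass through cartilage. Each 25 µL gel holds about a million cells. At typical chondrocyte consumption rates, glucose would fall by roughly a few millimolar across that depth, against 25 mM in the medium. Chondrocytes also tolerate low oxygen well. Reduced lateral access for serum factors may trim synthesis, but the same barrier reduces loss of new proteoglycan. A large deficit would require starvation that these conditions make unlikely.

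Unlike a free disc, the implant also sits beside a reservoir of native glycosaminoglycan, roughly a few milligrams, compared with perhaps a few hundred micrograms made in the gel. Some will leach out, but most will enter the medium, and fragments mobile enough to enter 2% agarose can also leave it over eight weeks of feeding. Adhering cartilage would matter more, since a milligram carries roughly 30–50 µg, but a soft plug should push out fairly cleanly. DNA from the sparse dead cells is minor beside that of a million seeded cells. Casting some of the cell-free gels in rings would measure this carry-over directly.

Glycosaminoglycan per DNA should therefore be broadly similar in implants and free discs, with a ratio near one and perhaps a modest shortfall in the implants. Any difference is more likely to be tens of percent at most than several-fold, and the planned comparison is reasonable.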